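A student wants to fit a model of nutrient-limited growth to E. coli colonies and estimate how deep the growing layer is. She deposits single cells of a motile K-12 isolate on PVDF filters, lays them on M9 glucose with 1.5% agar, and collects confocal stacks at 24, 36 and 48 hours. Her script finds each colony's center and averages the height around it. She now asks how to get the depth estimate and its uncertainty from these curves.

**1. Are these curves ready for fitting?**

Probably not. Averaging around a center assumes that the colony looks the same in every direction. Hard agar seems to guarantee this by preventing swimming, but her cells are on top of the filter. There they can still move with their flagella, plausibly in a thin liquid film, and the colonies become lopsided and inconsistent. Averaging turns such a colony into a smooth curve that may match none of its sides. The model would attribute that spreading to growth, and more replicates would not remove the error.

**2. How should she obtain suitable colonies?**

The decisive change is to delete the flagellin gene, *fliC*, and use that parent throughout. She should keep the phase-variable adhesin genes *flu* and *fimA*, since reproducibility does not require their removal and losing them could change the shape.

She gives the parent a constitutive chromosomal fluorescent marker, grows it for five hours in LB, and dilutes it about 1:5,000 into M9 with 0.5% glucose. She shakes it at 37°C for 16–22 hours, back-diluting to stay below OD600 0.6. Next she filters a diluted aliquot onto sterile 0.45 µm PVDF, checking microscopically that the dilution gives isolated single cells. The filter goes immediately, cells upward, onto 8 mL of M9 glucose with 1.5% agar in a 35 mm dish at 37°C.

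**3. What must she verify before estimating the depth?**

Support for the deletion is visual and limited to one setup, so she should image both strains at 24 hours. The ΔfliC colonies should have circular outlines, matching profiles in different directions, and replicates that overlap. She should trace their outer surfaces, because oxygen-dependent fluorescent proteins stay dark in the anoxic interior. Ages must match closely, since growth turns from exponential to linear at around 24–32 hours. She can then fit independent replicates separately and use their spread to estimate uncertainty.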